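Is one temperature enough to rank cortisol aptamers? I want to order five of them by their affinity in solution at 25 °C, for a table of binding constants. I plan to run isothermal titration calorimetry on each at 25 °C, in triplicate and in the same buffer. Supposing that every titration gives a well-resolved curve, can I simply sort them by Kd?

Yes. You would need more temperatures if you were choosing cortisol aptamers by their signal in a hydrogel on a transistor, for use somewhere warmer or cooler. There, temperature can reverse the response, or abolish it while the aptamer still binds in solution. Your calorimeter measures binding itself, at the very temperature you are asking about, and no transistor signal is involved. Match the buffer and any cosolvent between syringe and cell, subtract the heats of dilution, and fit each curve. Then rank the five by Kd at 25 °C, lowest first.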